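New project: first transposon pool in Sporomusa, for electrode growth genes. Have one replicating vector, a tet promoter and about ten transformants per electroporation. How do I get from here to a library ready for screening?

I'd put a tet-inducible Himar1 transposase and a marked mini-transposon on your vector, expand a few transformants, then induce. Ten transformants is plenty, because the diversity comes from transposition afterwards.

First test the promoter with qRT-PCR or an oxygen-independent reporter, trying about 0 to 500 ng/mL anhydrotetracycline and watching growth. Low background matters most, since early insertions take over the pool and early excision can destroy the vector. Keep the transposase and tetR outside the transposon, use a separate backbone marker if possible, and include MmeI sites in the repeats for Tn-seq.

Use the most active enzyme Sporomusa can stably carry, which you'll need to test. Try hyperactive C9 (Q131R plus E137K), passaging under selection beside a transposase-free control for as long as library production will take. If C9 transformants fail or decline, suspect leakiness. Switch to the milder E137K-only enzyme, and weaken the ribosome binding site or add a theophylline riboswitch.

Work out plasmid curing early, because resistance can't distinguish an insertion from retained vector. Measure loss over 10 to 20 generations without selection. If the vector is stable, add counterselection, such as mutant pheS with chlorophenylalanine, which you'd need to validate in Sporomusa.

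Freeze verified transformants immediately. Pilot induction for one to three generations, allow plasmid loss, then select for the transposon and against the backbone. Map about 20 colonies, looking for different sites and no vector. Then scale up in several independent cultures, aiming for 30,000 to 50,000 unique insertions. Grow on betaine so that mutants in autotrophic growth can survive, freeze single-use aliquots, and sequence the pool before screening. If curing proves unworkable, try conjugating a suicide donor from E. coli.

For the screen, run at least three reactors, each with 100 or more washed cells per mutant, alongside H2/CO2 cultures to separate electrode defects from general autotrophic ones. Aim for five to ten doublings, and sequence the input, biofilm and planktonic cells separately. Pilot one reactor first, because sparse attachment can eliminate mutants by chance. Shared hydrogen and released enzymes can also mask defects in a pool, so test your strongest candidate genes individually even if they don't score.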